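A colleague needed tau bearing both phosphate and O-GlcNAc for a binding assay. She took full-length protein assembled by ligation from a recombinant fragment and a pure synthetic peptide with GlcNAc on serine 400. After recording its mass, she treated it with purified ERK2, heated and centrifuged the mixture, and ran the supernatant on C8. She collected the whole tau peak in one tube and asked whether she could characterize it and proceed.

Collecting the whole peak was right. Running C8 after a kinase causes trouble when the column is expected to separate sugar-rich tau from sugar-poor tau. That need arises with O-GlcNAc transferase, which modifies the protein incompletely. Phosphorylation removes the useful separation, so enzymatically glycosylated tau should be enriched before it meets the kinase.

Her sugar came from a pure synthetic glycopeptide, however. Every full-length ligation product already carries it, and purified ERK2 does not remove it. There is nothing to enrich, and her column only has to clean up the protein. Taking a narrow cut would waste material without raising occupancy.

She should lyophilize the pool, desalt it to remove residual acid, and measure its mass again. The gain over the starting glycoprotein, divided by 80 Da, gives the mean phosphate count. Sugar-free tau phosphorylated under the same conditions makes a suitable control. If binding depends on a phosphate near serine 400, she should check that site in both samples, because the sugar can reduce neighboring phosphorylation. The assay can then go ahead as planned.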